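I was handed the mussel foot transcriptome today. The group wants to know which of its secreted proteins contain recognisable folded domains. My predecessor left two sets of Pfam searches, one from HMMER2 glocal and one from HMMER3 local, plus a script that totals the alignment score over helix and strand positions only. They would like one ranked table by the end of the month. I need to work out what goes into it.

My instinct is to distrust HMMER2, since the script forgives its badly aligned loops. But that gets the direction wrong. After rescoring, I should expect around four in five reported HMMER3 false hits to reach E ≤ 0.1, and about one in two from HMMER2. HMMER3's preselection of strong fragments probably contributes. So the real job is finding two cutoffs, with HMMER3's likely 100 to 1,000 times tighter. That range is not well established, and I need my own calibration.

First I'll check the fold-critical positions against DSSP. Where there is no structure, I'll combine conservation, predicted secondary structure, complexity and globularity, each weighted by its best true-positive rate minus false-positive rate on solved proteins. Models with no such positions stay outside this analysis.

Next I need hits I know are wrong. I'll link each structural superfamily to every model belonging to it, reserve some superfamilies, and search the rest against all of Pfam with our settings. Hits to unlinked models are my negatives.

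I'll split each score into fold-critical and remnant sums and convert both to E-values using the model's calibration and our database size. Then comes the part that matters most: for each program alone, FPR(t) is the share of its reported negatives with fold-critical E ≤ t. I'll read off t at 1%, and repeat for the ratio of fold-critical to remnant E-value, where small means the core supplies the support.

Before filtering the mussel hits, I'll pair those to the same model that overlap by at least 90%. My ranking is the two-program average of (1 − FPR) × model coverage, with zero for an absent hit.

Finally, I'll test errors and sensitivity on the reserved superfamilies and examine strong negatives for real structural resemblance. The handover needs counts too, and a warning that 1% of negatives passing doesn't mean 1% of the table is wrong.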